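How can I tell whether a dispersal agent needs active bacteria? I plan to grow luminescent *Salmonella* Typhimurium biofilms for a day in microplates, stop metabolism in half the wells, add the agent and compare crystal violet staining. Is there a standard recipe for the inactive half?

Expect to need about 6% (w/v) sodium azide for 2 hours, since preservative doses won't silence an established biofilm. Titrate 0.5–10% to confirm full loss of luminescence, keeping this highly toxic reagent away from acids and drains. Leave azide in during treatment, but remove it from parallel wells to see whether dispersal returns, comparing each with its own vehicle. Also run equimolar sodium chloride (5.4% matches 6%), because the salt load might itself affect light and dispersal. Conclude that your agent probably needs active cells only if azide blocks it reversibly and salt doesn't.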